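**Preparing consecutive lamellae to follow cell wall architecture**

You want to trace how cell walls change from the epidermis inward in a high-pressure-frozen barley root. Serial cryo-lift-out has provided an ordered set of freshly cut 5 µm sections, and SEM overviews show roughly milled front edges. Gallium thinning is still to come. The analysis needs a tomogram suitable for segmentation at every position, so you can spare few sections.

**Likely obstacle.** Segmentation suffers from curtains, which are thickness streaks along the milling direction. Platinum deposited on a rough face contains gaps that start these streaks, even when applied head-on. Polishing before coating is insufficient while the top is bare, however low the current. The beam probably transfers the top's irregularities into grooves that the coating inherits.

**Remedy.** Protect the top before polishing, even if the parent block was coated. Use these starting values.

1. Confirm that every section is securely attached.
2. Turn the grid perpendicular to the gas injector and cap the tops with organometallic platinum for about 20 seconds.
3. Set the grid perpendicular to the ion beam. Polish each leading face through the cap with a cleaning cross-section at 30 kV and 1 nA, with depth set to about 4 µm.
4. Inspect the faces. If you see grooves, examine the cap before reducing the current.
5. Return to the milling angle of about 10° and coat the faces for about 60 seconds.
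6. Mill to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA, and 500 nm at 0.1 nA.
7. Finish to 150–200 nm at 50 pA, overtilting by 0.4–0.8° to even out the rear.

**Verification.** Deposition rates differ, so tune both times on an expendable section. The cap must outlast polishing, and a thin front layer must outlast thinning. Before collecting tomograms, look for a void-free platinum band by cryo-TEM. Streaks arising at gaps indicate faulty face preparation or coating.

**Scope.** Support is qualitative and limited to plant roots on one instrument, and experience elsewhere is mixed, so confirm the benefit before committing your series. Both top and face must be accessible. The method is untested for plasma beams and conventional on-grid milling, and it cannot rescue poor vitrification.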